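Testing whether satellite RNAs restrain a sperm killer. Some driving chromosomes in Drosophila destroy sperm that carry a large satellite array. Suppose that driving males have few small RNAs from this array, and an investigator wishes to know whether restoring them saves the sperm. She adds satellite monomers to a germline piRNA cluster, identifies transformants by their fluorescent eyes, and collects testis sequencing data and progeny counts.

The decisive crosses should be made after the selection marker has been removed. A strong euchromatic promoter can apparently disturb a heterochromatic cluster so that the added RNAs accumulate without acting. Overexpression with unchanged drive may therefore be a false negative. How often this occurs is unknown, and each construct needs its own check.

1. Build the marker between loxP sites, excise it with Cre, segregate Cre away, and confirm the resulting structure by PCR.
2. Assay the original, marked and marker-free chromosomes in matched males, at least ten of each. Sequence their small RNAs, including the host cluster's.
3. Calculate transmission as D/(D + wN), with D driver progeny, N non-driver progeny, and w the corresponding ratio from heterozygous females.
4. Elevate the RNAs separately from the natural array. Loss of Kipferl is a candidate, but its effect in testes is unsettled and it acts on other repeats. It provides support only when replicated sequencing demonstrates more of these small RNAs in testes of the genotype scored.

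When drive weakens only after excision and the separate manipulation agrees, the marker probably concealed the effect.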